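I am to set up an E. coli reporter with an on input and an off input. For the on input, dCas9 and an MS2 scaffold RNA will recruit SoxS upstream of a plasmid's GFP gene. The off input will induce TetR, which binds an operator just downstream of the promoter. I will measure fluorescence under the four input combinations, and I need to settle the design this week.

The natural first move is to combine the parts as they are. Is there a reason not to? A plain sgRNA sharing dCas9 with a scaffold RNA strongly lowers activation in E. coli reporters, even without a target. Results differ between labs, so with two guides I would match their MS2 scaffolds and check activation with and without the repressor's induction and binding site. But my repressor is TetR, a protein that binds DNA by itself. There is no second guide to interfere. I'll build the circuit as drawn and measure the four conditions.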